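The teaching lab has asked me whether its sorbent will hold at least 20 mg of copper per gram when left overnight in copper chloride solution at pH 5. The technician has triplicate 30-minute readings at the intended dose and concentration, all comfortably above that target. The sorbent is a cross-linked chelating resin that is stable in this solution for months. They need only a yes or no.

Early readings can mislead when a sorbent transforms and gives metal back. ZIF-8, even in excess, may lose a fifth to a quarter of its half-hour copper uptake, although accounts vary and anyone using it should check with a day-long time course. This resin, however, stays intact in the solution and binds copper strongly, so that cause is absent. Further contact should maintain or increase its loading. I'll treat the technician's result as a lower bound in the normal way, note its contact time, and answer yes.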